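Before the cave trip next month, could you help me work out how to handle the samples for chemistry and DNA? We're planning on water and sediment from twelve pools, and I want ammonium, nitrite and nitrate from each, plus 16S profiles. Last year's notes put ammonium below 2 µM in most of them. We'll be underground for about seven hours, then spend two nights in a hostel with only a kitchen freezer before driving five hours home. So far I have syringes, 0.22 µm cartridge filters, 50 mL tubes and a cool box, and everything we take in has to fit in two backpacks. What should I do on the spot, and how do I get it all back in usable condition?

Filter at each pool before disturbing the sediment. Push 0.5 to 1 L through one cartridge, discarding the first 50 mL and saving two 35 mL portions in filtrate-rinsed tubes. Expel the remaining water, fill the cartridge with about 2 mL of DNA/RNA Shield and cap it. Put 1 g of sediment in 9 mL of Shield, and keep another tube unpreserved for KCl extraction at home.

Ammonium this low is easily contaminated, so wear gloves, process three ultrapure water blanks underground, and avoid RNAlater, which contains ammonium sulfate.

Freeze chemistry samples upright and double-bagged at the hostel, drive them home among frozen ice packs, and analyze promptly, ideally using OPA fluorescence for ammonium. Preserved DNA samples can travel unfrozen.

Pack luer caps, plus a caulking gun to ease the syringe work.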